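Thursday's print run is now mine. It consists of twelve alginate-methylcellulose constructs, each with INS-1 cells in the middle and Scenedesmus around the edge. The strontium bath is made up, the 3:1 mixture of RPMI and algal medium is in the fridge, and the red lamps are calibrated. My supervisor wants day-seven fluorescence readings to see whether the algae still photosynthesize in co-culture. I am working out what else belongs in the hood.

I need a bottle of the algae's own TRIS-phosphate medium, the nitrate version. Going directly from strontium to the RPMI mixture could leave me with algae that look fine on Thursday and are dead by Monday, even with suitable ingredients.

After ten minutes in 70 mM SrCl₂, I will aspirate the bath, cover each construct fully with TRIS-phosphate at once, and leave it for five minutes before switching to the mixture. I will bring a timer, because merely rinsing would barely help. Those five minutes are what protect my day-seven readings.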